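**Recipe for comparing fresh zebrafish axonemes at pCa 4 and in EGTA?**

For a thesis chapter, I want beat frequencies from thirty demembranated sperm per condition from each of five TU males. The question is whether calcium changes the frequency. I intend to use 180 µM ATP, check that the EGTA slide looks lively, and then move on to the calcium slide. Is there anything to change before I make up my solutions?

**Best answer:** Each frequency comes from an axoneme whose dynein has restarted on the ATP you supply, so your mix determines how many cells give you data. In demembranated zebrafish sperm, going above 50 µM ATP quickens the beat in EGTA while fewer cells restart. Calcium worsens the loss. At pCa 4, your 180 µM can stop them all, even from a good preparation that would beat at 50 µM.

Use 30 mM HEPES-NaOH (pH 7.2), 5 mM magnesium sulfate, 1 mM DTT, 50 mM potassium acetate and 0.5% NP-40, with either 0.1 mM EGTA or 0.1 mM calcium chloride. Include 50 µM ADP, which reduces frequency scatter in EGTA. Add 1 µl of demembranated sperm, kept on ice, to 10 µl of mix within an hour of collection. Film at 100 frames per second and report the fraction beating alongside frequency.

Any ATP titration must cover both solutions, since a lively EGTA slide won't reveal the trouble. For your five males, replace 180 µM with 50 µM ATP on both slides and accept the slower beat.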